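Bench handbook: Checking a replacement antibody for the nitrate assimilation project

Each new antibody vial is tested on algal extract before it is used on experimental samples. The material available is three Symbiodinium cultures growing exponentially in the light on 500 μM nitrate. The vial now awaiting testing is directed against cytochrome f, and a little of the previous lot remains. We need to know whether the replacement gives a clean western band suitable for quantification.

Cultures kept on abundant nitrate make poor positive controls when the target is nitrate reductase, which may be undetectable until starved cells receive nitrate again in the light. This antibody targets cytochrome f, a standing component of photosynthetic electron transport that is readily detected in growing cells. Use the cultures as they are.

1. Harvest a similar number of cells from each culture by centrifugation. Three separate extracts help distinguish a bad preparation from a bad reagent.
2. Break the cells with glass beads in cold extraction buffer containing protease inhibitors, and inspect a drop under the microscope. Their walls are tough, and intact cells contribute little protein.
3. Solubilise with SDS before clearing the debris, because cytochrome f is anchored in the thylakoid membrane. Measure protein with an assay that tolerates the buffer.
4. Load two identical sets of lanes, each with size markers, the three extracts and a twofold dilution series of one extract. The dilutions reveal the range over which signal follows loading.
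5. Run the gel, transfer it, and apply a reversible total protein stain. This confirms that protein reached the membrane evenly.
6. Cut the sets apart and block them. Probe one with each lot at its recommended dilution, using the same secondary antibody and exposure so that the comparison is fair.
7. Measure the band near 32 kDa and subtract local background. Accept the replacement if it detects the same band as the old lot, with little stray signal and a proportional response at our usual loading.
8. Treat a blank as a technical problem, since these cells should contain ample target. If only the new lot fails, check its dilution and storage, then contact the supplier. If both fail, check extraction, transfer, secondary antibody and substrate.
9. Record the lot number, working dilution and usable loading range so that later blots can match them.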